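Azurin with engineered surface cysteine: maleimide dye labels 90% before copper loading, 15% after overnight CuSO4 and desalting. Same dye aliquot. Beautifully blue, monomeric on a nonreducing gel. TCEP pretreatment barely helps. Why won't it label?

Most likely, excess copper has oxidized your cysteine. Cu(II) catalyses air oxidation of thiols, and a monomer that TCEP can't rescue suggests sulfinic or sulfonic acid. The blue colour only reports on the native site.

Check the intact mass for +32 or +48 Da, which is irreversible. If it's unchanged, leftover copper may be blocking the thiol and consuming TCEP. Treat with 5 mM EDTA, desalt, reduce briefly, desalt again and label.

Next time, load with 1.1 equivalents of CuSO4 just until absorbance at 628 nm plateaus, add 1 mM EDTA, desalt and label immediately at pH 7. Azurin's own copper will stay put.

Alternatively, label first and add copper afterwards, checking that you get one dye per protein and the full blue band, since the copper-binding cysteine must remain unmodified.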